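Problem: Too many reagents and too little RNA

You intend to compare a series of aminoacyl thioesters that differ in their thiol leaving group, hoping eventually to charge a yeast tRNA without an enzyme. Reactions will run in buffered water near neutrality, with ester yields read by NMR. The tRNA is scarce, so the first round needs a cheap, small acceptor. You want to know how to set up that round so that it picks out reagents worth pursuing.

The ester yield at a ribose diol depends strongly on what is attached at the 5′ position. With alanine ethyl thioester at pH 6.5, mono-, di- and triphosphates react poorly, whereas plain nucleosides, 3′,5′-cyclic AMP and RNA's terminal diol react well. The obvious acceptor, 5′-AMP, can therefore make a useful reagent look weak.

1. Choose unprotected adenosine. This choice matters most, and very little ester forms at its free 5′-hydroxyl.
2. Make sure each thioester has a free amine. N-acylated versions will fail.
3. Combine 20 mM adenosine and 200 mM thioester in 0.5–1 M MES at pH 6.5. Take spectra after 18–24 hours at room temperature. An alanine ethyl thioester reference should give roughly 20–25% ester.
4. In the first run, treat 20 mM 5′-AMP and a short RNA duplex in parallel, verify the pH, and compare yields and sites. Agreement between laboratories is incomplete, so you need your own comparison. Repeat it for each leaving group, and whenever you change pH, add magnesium or freeze the mixture.
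5. For duplex reactions, including retests of hits, use 0.5 µM labelled strand, 0.6 µM complement and 200 mM thioester in 500 mM KCl and 200–400 mM MES, pH 6.5, for 16 hours. Without the complement, internal 2′-hydroxyls are heavily acylated.
6. Add 30 equivalents of competitor strand for 5–10 minutes, quench, and run a denaturing gel in pH 5.2 acetate buffer pre-cooled to 1 °C. A control strand ending in a 3′-phosphate should show very little product, confirming the site.
7. Try the yeast tRNA itself before committing to a large series, since a full-length molecule may behave differently.

If adenosine is far out of line with the duplex, or is appreciably acylated at its 5′-hydroxyl, move the screen to duplex RNA. If it passes both tests, compare the leaving groups on adenosine.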